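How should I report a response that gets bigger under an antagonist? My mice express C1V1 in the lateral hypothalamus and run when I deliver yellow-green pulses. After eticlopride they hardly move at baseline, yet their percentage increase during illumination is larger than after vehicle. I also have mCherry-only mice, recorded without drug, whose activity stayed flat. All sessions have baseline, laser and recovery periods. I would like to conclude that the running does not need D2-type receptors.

For now, report that locomotion rose under eticlopride but that a nonspecific response to light cannot be excluded. To say more, you need the C1V1 mice to outperform mCherry mice given the same drug and light.

A drug can change how animals react to light delivery itself. Your flat control traces describe undrugged mice only, and the baseline and recovery periods cannot help because they contain no light. If eticlopride makes mice move in response to the pulses, a blocked effect will look as though it survived.

Here is how to find out.

1. Test C1V1 and mCherry mice under both vehicle and eticlopride. Each mouse can receive both injections, counterbalanced with a washout. Keep the timing, power and previous light exposure equal.

2. Calculate Δ = light-on minus baseline distance per minute for every session. Drop the percentages, since even a few steps look enormous against a baseline near zero.

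3. Look at the mCherry mice first, comparing Δ under drug and vehicle. Averaging across treatments can conceal a response that appears only under drug.

4. For each treatment, estimate S = mean Δ(C1V1) − mean Δ(mCherry) with a confidence interval.

5. Test attenuation with S(drug) − S(vehicle), which is the group × drug × phase interaction. Use pilot variability to choose group sizes for this contrast before starting.

6. Claim survival only if S(drug) is reliably above zero. If both groups rise and the interval is wide, you have shown neither dependence nor independence.

It is also sensible to shield the fibre connections and to consider drugged sessions with the laser off, which reveal drift over time.

The evidence for this problem is narrow, coming from a single dose of raclopride in one setup. Flashes may rouse partly sedated mice, but that explanation and the benefit of shielding are untested. Step 3 tells you what happens on your rig. Your properly controlled drug-free result stands either way.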